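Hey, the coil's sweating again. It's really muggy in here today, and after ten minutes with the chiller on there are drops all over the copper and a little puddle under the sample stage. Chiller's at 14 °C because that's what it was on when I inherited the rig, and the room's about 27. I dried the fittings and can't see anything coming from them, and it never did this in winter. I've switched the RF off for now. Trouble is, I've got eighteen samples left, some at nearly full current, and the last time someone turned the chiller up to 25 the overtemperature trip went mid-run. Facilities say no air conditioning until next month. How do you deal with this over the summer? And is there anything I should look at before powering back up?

That's condensation, so run the chiller about 2 °C above the dew point. At 27 °C, the dew point is roughly 19 °C at 60% humidity, 21 °C at 70% and 23 °C at 80%. Put a hygrometer by the rig and expect to need 21 to 23 °C. Above about 70%, run a portable dehumidifier with the door shut.

Before powering up, isolate the mains and allow the manual's discharge time. Let the coil warm, dry everything, and check for water around the terminals and work head, and for scorching or tracking marks. If you find marks or water inside the housing, have it inspected. Otherwise, circulate above the dew point for fifteen minutes with RF off and tissue around the fittings to exclude a leak. Remove the tissue and restart at low current.

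The trip at 25 °C may partly reflect poor cooling, so check the water level, flow, strainer, hoses and chiller vents. Try a water blank at your highest current for a full run before risking samples, and leave cooling gaps between runs. Don't bypass the trip.

If it still trips, do the low-current samples now. For the rest, enclose the coil and its connections in plastic, purge with dry air, then lower the setpoint. Keep each comparison at one setpoint, with its own blank.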